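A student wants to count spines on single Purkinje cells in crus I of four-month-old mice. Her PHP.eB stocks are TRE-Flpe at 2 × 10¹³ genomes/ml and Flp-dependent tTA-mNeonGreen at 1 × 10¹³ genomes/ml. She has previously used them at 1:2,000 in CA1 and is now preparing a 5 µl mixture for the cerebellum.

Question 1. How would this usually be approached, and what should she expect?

Reusing the CA1 ratio is usual, but it would label almost nothing. Purkinje cells need far more Flpe driver to switch on, around 1:30.

Question 2. How does she make that mixture?

She combines 3 µl of tTA amplifier, 1 µl of twentyfold-diluted driver and 1 µl of red marker or diluent. The ratio is (2 × 1 ÷ 20) ÷ (1 × 3), or 1:30.

Question 3. How should she tune density?

She also pilots 1:10 and 1:100, keeping the amplifier concentrated, because overall dilution cuts activation nonlinearly.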